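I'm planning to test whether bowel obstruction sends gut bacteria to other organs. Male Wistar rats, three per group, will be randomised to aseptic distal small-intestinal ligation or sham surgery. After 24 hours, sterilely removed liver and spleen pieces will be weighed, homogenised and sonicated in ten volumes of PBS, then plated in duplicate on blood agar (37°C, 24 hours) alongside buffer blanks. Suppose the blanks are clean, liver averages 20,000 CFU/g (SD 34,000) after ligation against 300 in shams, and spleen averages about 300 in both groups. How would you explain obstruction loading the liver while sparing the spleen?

Before looking for a mechanism, check what that SD says about the individual rats. Counts cannot be negative, so with three animals the largest possible SD is √3 times the mean, about 34,600 here, reached when one animal supplies the entire total. Your 34,000 is almost at that limit. Working backwards, one liver must have held roughly 59,000 CFU/g, while the other two averaged a few hundred, much like the shams.

So two of the three obstructed rats show no appreciable liver loading, and the whole difference comes from one animal. That rat might have had real translocation. Portal blood reaches the liver first, and Kupffer cells can trap bacteria before they reach the spleen. It might equally have had a small leak at the ligature, or its liver sample might have touched gut contents during collection. Clean blanks clear the buffer, and duplicate plates check the plating, but neither excludes contamination of one piece of tissue.

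The spleen result is also weak evidence of sparing. If you plate 100 µl of that homogenate, 300 CFU/g is only about three colonies, close to the detection limit, and three rats could easily miss an occasional positive spleen.

I would increase the groups, to roughly eight to ten as a starting point, plot each animal on a log scale, and report the proportion exceeding a preset threshold. Include mesenteric lymph nodes, usually the most sensitive site for translocation, swab the peritoneum, and collect organs with fresh instruments before handling the bowel. Identifying the colonies would help distinguish enteric organisms from skin contaminants.

On these numbers, there is no established liver-versus-spleen pattern to explain. You would have one high liver count of uncertain origin, and would need to see it recur before attributing it to obstruction.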